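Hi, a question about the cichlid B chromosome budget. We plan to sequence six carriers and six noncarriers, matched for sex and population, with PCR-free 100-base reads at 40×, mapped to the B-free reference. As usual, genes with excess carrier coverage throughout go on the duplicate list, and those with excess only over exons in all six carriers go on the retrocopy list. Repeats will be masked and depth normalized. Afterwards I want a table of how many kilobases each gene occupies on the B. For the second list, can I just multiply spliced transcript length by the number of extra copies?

Let's start with what the multiplication assumes: each extra copy lacks introns and contains roughly the whole transcript. What we actually observe is that extra reads map to the exons of the A-chromosome gene, so we need to ask what else could produce that pattern.

PCR-free libraries, repeat masking and normalization take care of most technical excess. Matching for sex and population, with agreement across six carriers, makes ordinary copy-number polymorphism unlikely. At 40×, one extra copy adds about 20×, so we should readily see its introns, provided their reads map.

That condition matters because our reference contains no B sequence. Suppose we put a complete gene on the B and let it age. If its exons remain under selection while its introns accumulate substitutions, indels and transposons, exonic reads will keep mapping after many intronic reads have stopped. Masking removes still more intronic evidence. We would then see exon-only excess from a gene that retains its introns, and all six carriers would agree because they share the same diverged copy. We don't know how often this happens on this B, but the error could be large: a 30 kb gene with a 2 kb transcript would be undercounted fifteenfold.

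Fortunately, the planned reads can separate these cases. A retrocopy gives carrier-specific genomic reads joining one exon directly to the next. A diverged duplicate gives reads running from exons into unfamiliar intronic sequence, often soft-clipped or with unmapped mates. With about 20× per copy, we expect several informative reads at each boundary.

So multiplying across the whole second list risks badly understating some genes, and we should first check it for exon-exon junction reads. Where those confirm a retrocopy, we can multiply the length actually covered, since retrocopies are often truncated, by the extra copies per B. For the rest, we should report the exonic total as a lower bound and leave the full span unresolved.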